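A luminescence assay is meant to measure how much tagged protein is packed into delivery particles. Yet particles without the tag can also give light, perhaps because their proteins weakly activate the detection enzyme. A buffer blank therefore exaggerates the cargo.

A malaria parasite assay tests gene-activating domains by joining them to TetR, a DNA-binding protein. TetR can switch on the reporter unaided, so pulling the whole fusion off DNA exaggerates the domain's contribution. Each comparison removes the vehicle together with its passenger.

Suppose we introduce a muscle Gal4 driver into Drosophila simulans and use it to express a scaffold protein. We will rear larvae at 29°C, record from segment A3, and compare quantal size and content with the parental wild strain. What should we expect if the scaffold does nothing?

| Role | Particles | Parasite | Larva |
|---|---|---|---|
| Passenger | Tag | Domain | Scaffold |
| Vehicle | Particle | TetR | Gal4 |
| Matched control | Untagged particles | TetR alone | Driver alone |

The groups may differ even so. In D. melanogaster at 30°C, muscle drivers can make quanta 35–40% smaller and quantal content about 50% higher. The cause is unknown, so in simulans this is a possibility to check. An inert scaffold could appear to trigger compensation.

Rear heterozygous driver-only larvae with the other groups. Their difference from the wild strain measures the offset, and an inert scaffold should match them. Accept a departure from driver-only even when content equals wild type, because lost compensation can look exactly like that. Unlike an assay blank, this baseline can also give way: heat plus receptor impairment can prevent compensation. Retest release defects at 25°C and verify expression.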